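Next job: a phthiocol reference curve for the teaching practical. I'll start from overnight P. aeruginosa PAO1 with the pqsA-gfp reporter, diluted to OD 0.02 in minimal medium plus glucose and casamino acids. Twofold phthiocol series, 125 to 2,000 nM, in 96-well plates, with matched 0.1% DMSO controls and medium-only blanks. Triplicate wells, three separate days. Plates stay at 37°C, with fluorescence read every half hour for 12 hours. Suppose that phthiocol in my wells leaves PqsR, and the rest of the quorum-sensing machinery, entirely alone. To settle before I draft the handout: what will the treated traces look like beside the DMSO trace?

A GFP reporter assay works best with colourless, nontoxic additives, because it assumes that the compound leaves both growth and light transmission unchanged. Phthiocol is a coloured, redox-active naphthoquinone, so both assumptions deserve checking.

Slower growth would delay the density-dependent rise in pqsA expression and mimic quorum-sensing inhibition. However, the top dose is only 2 µM, roughly 0.4 µg/mL, and P. aeruginosa has strong efflux and oxidative defences, routinely tolerating tens of micromolar of its own redox-active pyocyanin. An appreciable growth delay is unlikely at these doses.

Phthiocol could also absorb the blue excitation light. With a rough extinction coefficient of a few thousand per molar per centimetre and a half-centimetre path, 2 µM gives an absorbance of only a few thousandths. That removes about one percent of the signal or less, well within ordinary well-to-well scatter.

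The treated traces should therefore lie essentially on top of the DMSO trace at every concentration. All should show a low initial signal, a rise as the cultures become dense and quorum sensing engages, and a later levelling off. The handout should predict no dose-dependent delay or reduction, and hence a flat concentration-response curve at about 100% of the control.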